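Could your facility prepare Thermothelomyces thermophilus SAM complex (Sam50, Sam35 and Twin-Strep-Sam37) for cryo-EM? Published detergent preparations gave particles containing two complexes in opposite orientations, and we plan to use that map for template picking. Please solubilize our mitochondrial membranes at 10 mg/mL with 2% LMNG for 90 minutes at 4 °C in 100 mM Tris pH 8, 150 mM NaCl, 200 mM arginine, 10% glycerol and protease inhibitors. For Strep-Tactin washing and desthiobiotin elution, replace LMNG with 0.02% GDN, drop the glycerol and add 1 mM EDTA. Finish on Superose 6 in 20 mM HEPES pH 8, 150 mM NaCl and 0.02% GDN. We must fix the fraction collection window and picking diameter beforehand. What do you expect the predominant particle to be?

The three subunits add up to roughly 150 kDa, with a detergent belt around the Sam50 barrel. Two complexes in opposite orientations would put Sam35 and Sam37 on both sides of the outer membrane, whereas both belong on the cytosolic face. I therefore read the paired particle as something formed during or after extraction, whose abundance should depend on the purification conditions.

Would these conditions produce it again? LMNG followed by GDN is gentle, and I see little there to prevent pairing. The salt is ordinary, while EDTA and glycerol removal have no obvious bearing on that interface. Nor should ninety cold minutes in LMNG strip off the peripheral subunits.

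The 200 mM arginine matters more. Arginine suppresses weak, adventitious protein contacts, usually without dismantling well-packed assemblies. As written, it stays through washing and elution, so it is present when complexes leave the membrane, crowd onto the resin and exchange detergent. Those are their best opportunities to pair. I would expect the native subunit interfaces to survive it better than an accidental contact.

The Superose buffer lacks arginine, so pairs could form late. By then, however, each complex should have its own GDN belt, and the column is diluting the sample. Pairing would require those slowly exchanging belts to merge. My larger doubt is that a mainly hydrophobic contact might form despite the arginine. Even so, a dimer template could miscentre or reject single complexes, and an early collection window could discard them.

I expect predominantly single SAM complexes, with one copy of each subunit, and put the odds at about two to one. I would fix collection at roughly 14.5 to 17 mL on a 24 mL Superose 6 column and use a picking diameter of about 140 Å. My one precaution is to pick the initial micrographs without the dimer template, letting their own class averages supply the references.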